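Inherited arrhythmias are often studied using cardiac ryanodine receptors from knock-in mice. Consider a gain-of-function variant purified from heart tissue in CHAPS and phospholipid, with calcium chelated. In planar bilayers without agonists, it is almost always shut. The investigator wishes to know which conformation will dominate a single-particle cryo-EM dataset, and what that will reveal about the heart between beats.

The preparation itself may activate a channel. In CHAPS with lipid, a sensitized skeletal receptor can be mostly open despite silent resting recordings, while wild type remains closed. To anticipate this, compare variant and wild type in mildly stimulated bilayers. A much stronger variant response warns of a possible open majority. Then image both with identical detergent, buffer, support and processing, and check that the rankings agree. Because the evidence comes from one skeletal mutation, these controls must establish the bias for cardiac receptors. Particle fractions do not measure opening between heartbeats.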